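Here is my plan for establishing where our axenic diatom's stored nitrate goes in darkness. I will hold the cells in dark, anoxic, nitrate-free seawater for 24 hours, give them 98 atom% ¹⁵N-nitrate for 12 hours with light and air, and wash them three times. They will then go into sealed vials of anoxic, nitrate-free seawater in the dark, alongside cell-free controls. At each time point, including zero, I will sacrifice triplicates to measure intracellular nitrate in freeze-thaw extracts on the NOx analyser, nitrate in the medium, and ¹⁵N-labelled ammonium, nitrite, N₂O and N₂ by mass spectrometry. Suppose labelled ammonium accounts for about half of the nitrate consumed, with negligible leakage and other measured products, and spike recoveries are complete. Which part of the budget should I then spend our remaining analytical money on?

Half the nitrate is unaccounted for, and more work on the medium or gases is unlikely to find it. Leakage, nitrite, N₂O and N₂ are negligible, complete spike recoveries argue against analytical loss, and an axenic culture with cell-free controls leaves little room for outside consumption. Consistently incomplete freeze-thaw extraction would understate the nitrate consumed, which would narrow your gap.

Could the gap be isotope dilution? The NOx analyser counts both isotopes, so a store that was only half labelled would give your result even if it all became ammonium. To exclude that, you would need to know that the old nitrate left after starvation was small beside the amount stored during loading, and you measure neither separately. Your time course cannot settle it, because it follows reloaded cells whose store and condition may differ from those of the original culture. Limited experimental evidence from these algae suggests that emptying the store can take more than two days, and that roughly half labelling is possible even with nearly pure tracer. Only a measurement will show whether your species behaves that way.

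I would therefore pay for isotope analysis of the intracellular nitrate at time zero. Reserve extract from all three washed replicates, and measure ¹⁵N-nitrate and total nitrate in each. The ammonium yield is then the rise in excess ¹⁵N-ammonium divided by the product of the labelled fraction and the total nitrate consumed. An apparent 50% becomes about 90% if the store is 55% labelled, but hardly changes if labelling is nearly complete. Until you have that number, you have no firm evidence that any nitrogen is missing.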